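A male rat that walks about just after its spinal astrocytes are activated by a drug becomes hypersensitive to touch. Dosed under anesthesia, it may wake with normal sensitivity. Touch and movement during the first minutes probably decide whether its pain synapses strengthen.

Cells depleted of the export protein SEC23A offer a second example. They deliver a light cargo load to their surface almost normally, but fall behind with a heavy one, probably because a related protein can cover only modest traffic. In both cases, what an intervention does depends on what else the system is receiving or doing.

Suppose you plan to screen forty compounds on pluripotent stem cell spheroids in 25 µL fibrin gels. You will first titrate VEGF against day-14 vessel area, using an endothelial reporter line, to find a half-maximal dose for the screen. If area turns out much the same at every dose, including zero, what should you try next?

We advise against choosing any single background on the strength of untreated controls. Conditions that look equivalent at baseline can differ in what they let a treatment reveal. Here the compound corresponds to astrocyte activation or protein depletion, and added growth factors to touch or cargo. Dropping them could lose you real hits.

The flat curve would be unsurprising, since these cultures probably make their own factors. Added VEGF and FGF2 mainly change the route, promoting outward sprouting instead of assembly within spheroids. DAPT, a Notch inhibitor, eliminates vessels only when they are supplied. However, more stimulus isn't always more revealing, because BMP inhibition hits harder without them.

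Stop titrating and book two conditions per compound: basal medium, and basal plus 50 ng/mL VEGF and 20 ng/mL FGF2. Treat on days 2–12, refreshing every three days. Put both on one plate with separate vehicle controls, and keep hits from either.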